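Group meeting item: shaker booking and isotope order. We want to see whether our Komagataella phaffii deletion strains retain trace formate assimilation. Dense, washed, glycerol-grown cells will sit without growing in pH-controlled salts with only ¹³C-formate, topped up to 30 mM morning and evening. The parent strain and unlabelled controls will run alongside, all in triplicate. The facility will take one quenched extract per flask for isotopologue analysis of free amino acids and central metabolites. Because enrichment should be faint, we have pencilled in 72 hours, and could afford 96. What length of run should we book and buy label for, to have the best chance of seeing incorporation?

A longer run helps only if label keeps accumulating in what is measured. Free amino acids and central metabolites are small pools that turn over, so their enrichment should approach a level set by labelled inflow relative to unlabelled inflow. Without growth, there is little new biomass to store a faint signal, and these extracts would not measure it anyway.

The next issue is what formate does besides supplying label. Most of what is consumed should be oxidized by formate dehydrogenase, giving some energy but leaving the cells starved of carbon. Autophagy and reserve breakdown will then release unlabelled material into the very pools being sampled, while assimilation enzymes may be degraded. Controlling pH limits weak acid stress, but formate also inhibits cytochrome oxidase, and repeated additions of its salt build up the counterion. Topping up therefore prevents substrate exhaustion without ensuring that the cells stay active. Enrichment could well peak early and fall by day three.

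Oxidation also produces labelled carbon dioxide, which pyruvate carboxylase can fix into oxaloacetate and hence aspartate, malate and glutamate. Extra days would let that label spread, and unlabelled controls cannot distinguish it from direct assimilation. Early labelling of serine and methionine through the folate pool would be more persuasive.

Very slow exchange could favour a late harvest, but a day is probably enough for these nearby pools to label. With one extract per flask, a blank at 72 hours could mean either no pathway or a signal that had faded. An actual decline is uncertain, though a gain from 96 hours seems unlikely.

The best booking is about 24 hours, with label for the initial charge and the intervening top-up. As one precaution, spend some of the savings on extra parent and deletion flasks harvested at about four hours, in case the peak comes sooner.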